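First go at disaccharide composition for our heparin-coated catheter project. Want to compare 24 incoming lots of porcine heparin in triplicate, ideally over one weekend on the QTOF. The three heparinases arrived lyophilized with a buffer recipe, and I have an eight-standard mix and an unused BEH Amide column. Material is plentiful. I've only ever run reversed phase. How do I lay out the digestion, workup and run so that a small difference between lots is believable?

Run three independent digests per lot in three randomized blocks, each containing every lot once. Add two digests of one reference heparin and an enzyme blank per block. Get the method working the week before, and save the weekend for acquisition.

Dissolve the enzymes as directed and freeze single-use aliquots. Weigh each replicate separately, then digest 100 µg in 100 µL with about 10 mIU of each heparinase overnight at 30 °C. Check the units, since one IU is roughly 600 Sigma units. If the recipe contains nonvolatile salts, use 50 mM ammonium acetate with 2 mM calcium acetate, pH 7. In your pilot, confirm that extra enzyme produces no further rise in A232.

Once digestion is finished, add EDTA in excess of the calcium (5.3 µL of 50 mM per 100 µL gives 2.5 mM). Without it, BEH Amide can lose resolution over a series, probably because of free calcium. Treat standards and blanks alike.

Add an internal standard such as ΔUA2S-GlcNCOEt6S and pass through prerinsed 10 kDa regenerated cellulose filters, since polyethersulfone and polypropylene ones can shed polymers. Dilute about fiftyfold, finishing at 75% acetonitrile, and check that the trisulfated standard survives this workup.

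Water is the strong solvent in HILIC, so inject only 1 to 2 µL and keep the needle wash acetonitrile-rich. For a 2.1 mm column, try 0.25 mL/min and 80 to 55% acetonitrile over 15 minutes, with 20 mM ammonium formate throughout. Condition with 50 column volumes, then pooled digest until the separation is stable, and re-equilibrate with at least ten volumes. Use negative mode with a gentle source, because sulfate loss mimics less sulfated disaccharides.

Inject a pooled QC every eight samples, with calibration curves at both ends, since responses differ greatly between disaccharides. About 100 injections at 30 minutes takes 50 hours. Check beforehand that the dominant trisulfated peak stays linear, as needing two dilutions would overrun the weekend.

Report mole percent of the eight measured disaccharides, aiming for QC CVs below 5% on major peaks. Compare lots by ANOVA with block included, correct for multiple comparisons, and confirm small differences with fresh digests. If MS precision is limiting, inline UV at 232 nm on more concentrated samples is usually steadier.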